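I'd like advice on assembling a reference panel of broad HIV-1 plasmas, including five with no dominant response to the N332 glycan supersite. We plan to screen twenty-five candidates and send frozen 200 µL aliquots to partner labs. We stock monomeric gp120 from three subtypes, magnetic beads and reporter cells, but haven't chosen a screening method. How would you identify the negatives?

Your stocks would have you certify an absence using only a portion of the natural target. That is risky wherever the omitted portions help to shape or position a binding surface. The protein Bcl-xL, for instance, stays folded without its membrane anchor yet can lose its hold over a calcium channel, possibly because it is no longer properly oriented.

Good-quality gp120 may similarly miss antibodies that recognise N332 on viral spikes, whether through trimer preference or different glycosylation. You could then distribute positives labelled as negatives.

Don't accept failure to deplete as evidence against N332, since up to half or so of dependent broad plasmas can behave that way. Obtain established single and double supersite glycan knockout pseudoviruses, and compare each candidate's titers with those against the parents, across subtypes. Reject candidates with losses above twofold in more than three backgrounds, and choose negatives whose titers hold throughout. Not every lab finds the discrepancy, so run adsorption alongside to check it in your collection.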